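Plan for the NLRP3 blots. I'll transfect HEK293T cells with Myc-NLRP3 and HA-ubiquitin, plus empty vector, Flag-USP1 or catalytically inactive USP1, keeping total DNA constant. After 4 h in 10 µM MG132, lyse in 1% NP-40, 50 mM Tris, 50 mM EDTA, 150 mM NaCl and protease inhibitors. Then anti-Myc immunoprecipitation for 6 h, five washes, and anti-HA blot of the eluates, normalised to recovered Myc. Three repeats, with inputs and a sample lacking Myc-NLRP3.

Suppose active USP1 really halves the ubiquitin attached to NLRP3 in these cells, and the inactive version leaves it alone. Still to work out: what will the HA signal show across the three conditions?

The anti-HA blot reports all tagged ubiquitin recovered with Myc-NLRP3. Since 1% NP-40 preserves many protein interactions, some could belong to binding partners, and the sample lacking Myc-NLRP3 would not reveal this because it controls only for nonspecific binding. The question is how large that share is. If unaffected partners supplied a fifth of the control signal, a true halving would read as 60% of control. Even if they supplied half, it would read as 75%. Hiding the effect would require them to dominate, which is unlikely when the overexpressed, readily ubiquitinated bait is enriched directly and washed five times.

A second concern is deubiquitination after lysis. EDTA inhibits metalloenzymes, but USP1 and most other deubiquitinases are cysteine proteases that ordinary inhibitor cocktails block poorly. Trimming by endogenous enzymes during the 6 hours should affect all three samples similarly and mainly weaken the signal. Extra trimming by active USP1 could exaggerate the decrease, although dilution, a cold incubation and its dependence on endogenous UAF1 should limit this. It would not reverse the pattern, and adding 10 to 20 mM fresh N-ethylmaleimide is an easy safeguard.

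The expected result is a high-molecular-weight HA smear, extending upward from around 120 kDa, that is strong with empty vector, reduced with active USP1 and close to the vector level with inactive USP1. After normalisation to recovered Myc, the three should be roughly 1, 0.5 and 1, with little signal in the sample lacking Myc-NLRP3. The middle value is approximate, as quantifying a smear is imprecise. Repeating the immunoprecipitation after boiling in 1% SDS and diluting would formally establish that the ubiquitin is on NLRP3 itself, but it should give the same pattern.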